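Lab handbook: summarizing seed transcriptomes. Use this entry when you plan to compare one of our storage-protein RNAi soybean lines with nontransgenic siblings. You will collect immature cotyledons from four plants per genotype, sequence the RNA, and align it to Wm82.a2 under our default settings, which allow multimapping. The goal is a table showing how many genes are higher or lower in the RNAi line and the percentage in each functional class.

A table made straight from the filtered hits can overstate how many mRNAs are lower, because a quarter to a third of that side may be ribosomal DNA (rDNA) annotated as genes.

1. Query all hits against nuclear and organellar rRNA sequences, and inspect borderline cases. This is the essential step, since expression filters let rDNA through. With no matches, tabulate as usual.
2. Class ribosomal protein genes on their own, because their mRNAs are real and can change oppositely.
3. Compute rRNA-matching reads ÷ total reads for each library. Count reads once, so that multimapping cannot inflate the fraction.
4. Chart the fractions by genotype and extraction batch, and check oddities. Batch patterns within a genotype indicate handling. Genotype patterns are ambiguous, so assay fresh parallel extractions without poly(A) selection or rRNA depletion.
5. If fractions differ, first try removing rDNA models, renormalizing and retesting. This delists them, with no proven gain for other genes.
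6. Enter higher and lower totals with and without rDNA so that readers see its contribution, then calculate class percentages from the non-rDNA hits.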